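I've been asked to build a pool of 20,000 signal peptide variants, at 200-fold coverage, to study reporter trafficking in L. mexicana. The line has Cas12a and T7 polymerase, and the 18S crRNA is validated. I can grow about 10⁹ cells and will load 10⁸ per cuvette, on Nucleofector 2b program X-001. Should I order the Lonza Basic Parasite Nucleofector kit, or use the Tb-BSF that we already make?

With the machine, pulse and nuclease fixed, the remaining choice feels like a matter of price. But I would be swapping one part of a procedure while keeping the efficiency quoted for the whole. Where separate gains multiply, having one of them doesn't make up for dropping another.

Cutting is worth about 25-fold, and I get that either way. The kit is worth roughly 20-fold more. I couldn't have deduced that, and its cause is unknown. I need four million transfectants. Even if Tb-BSF keeps its rate at this density, my entire culture would give 500,000–700,000, or around 30 per variant, with the scarcer variants barely sampled. Reaching the target would take some 60–80 cuvettes.

So I'll order the kit and plan on four cuvettes at 1%, the cautious end of one per 70–100 cells. Each gets 10⁸ washed cells in 100 µL of reagent, plus 10 µg of linearized donor and 10 µg of crRNA template in 20 µL. Since the benefit belongs to reagent, cuvette and volume as a set, I won't substitute our own cuvettes. The evidence comes from a single laboratory, so I'll buy eight reactions, measure the first by limiting dilution, and set the final number from that.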